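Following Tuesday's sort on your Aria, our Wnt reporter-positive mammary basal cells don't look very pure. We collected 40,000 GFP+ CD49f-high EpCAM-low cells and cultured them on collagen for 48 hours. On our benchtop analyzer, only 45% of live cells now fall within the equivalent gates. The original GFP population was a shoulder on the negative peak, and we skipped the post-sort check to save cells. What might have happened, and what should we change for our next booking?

Most likely the GFP gate caught negative cells, which is easy with a shoulder, and culture then shifted the phenotype. Wnt reporter activity often fades without ligand, and CD49f and EpCAM change on collagen. Gates also don't transfer directly between instruments, so 45% isn't a measure of Tuesday's purity.

Check which marker fails in your existing files. Loss of GFP alone suggests overlap or reporter decay, whereas a distinct EpCAM-high or double-negative population suggests luminal or stromal contamination.

For the next booking:

1. Bring reporter-negative mammary cells stained identically, plus compensation and FMO controls. Set the GFP threshold on basal cells, since autofluorescence differs between lineages.
2. Plot GFP against a neighboring empty channel to expose autofluorescence, and take the brightest part of the shoulder, leaving a gap above the negatives.
3. Ask for purity mode and the 100 µm nozzle, excluding doublets, dead cells and CD45/CD31/Ter119-positive cells.
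4. Reanalyze 500 to 1,000 cells immediately, and run a similar aliquot on your analyzer as a baseline. Dim cells will spill slightly below the gate even after a good sort.
5. Culture some with Wnt3a and R-spondin, alongside sorted GFP-negative basal cells.

If they start pure and lose GFP only without ligand, it's biology. If the shoulder won't resolve, confirm enrichment by Axin2 qPCR on freshly sorted fractions.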